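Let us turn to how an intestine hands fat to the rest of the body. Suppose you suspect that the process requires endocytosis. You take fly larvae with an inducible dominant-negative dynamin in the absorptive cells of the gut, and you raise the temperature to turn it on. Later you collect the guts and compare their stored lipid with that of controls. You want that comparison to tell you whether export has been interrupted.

A quick verdict from guts collected the next day could be that dynamin has nothing to do with export, or even that it helps store fat. You would have missed the pile-up entirely. Look after three hours and droplets are already increasing. At six, they occupy most of the posterior midgut. At twenty-four, much of that fat has gone.

How can that happen? The store grows through uptake and synthesis, and shrinks through export and consumption. Shut the exit and it fills. But dynamin also helps deliver some material to the cell surface, so in time the entrance may close too, while the cell goes on using fat. That part is still a hypothesis.

So collect at roughly six hours, with driver-only controls warmed for just as long. Our knowledge here is qualitative and comes from second instars, so check your own conditions with Nile red at zero, three, six, nine, twelve and twenty-four hours. Take the earliest point that looks like a lipophorin knockdown. And if you see few droplets, look sooner before you wait longer.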